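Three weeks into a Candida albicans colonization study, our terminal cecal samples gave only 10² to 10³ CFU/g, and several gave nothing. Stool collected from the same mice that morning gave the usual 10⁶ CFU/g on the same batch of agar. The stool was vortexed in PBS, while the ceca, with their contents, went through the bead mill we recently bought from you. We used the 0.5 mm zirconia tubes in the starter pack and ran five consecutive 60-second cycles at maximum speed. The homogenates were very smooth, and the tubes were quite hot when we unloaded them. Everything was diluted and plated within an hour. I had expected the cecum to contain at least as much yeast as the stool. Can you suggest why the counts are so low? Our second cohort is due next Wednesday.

The bead mill most likely killed your yeast. Beads of 0.5 mm are sized to break yeast cells, and five uninterrupted minutes at maximum speed adds damaging heat. Treat those counts as invalid.

For Wednesday, use two or three beads of about 3 mm in 1 mL of cold PBS. Run 20 to 30 seconds at low speed, repeating once if needed after a minute on ice. Some remaining tissue is fine.

Beforehand, split a positive stool suspension and compare vortexing, your old program and the gentle one. A drop with the old program confirms the cause, and the gentle one should match vortexing. If it doesn't, mince the ceca and vortex them like stool.

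Keep any frozen homogenates, since qPCR could still estimate the first cohort's burden.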